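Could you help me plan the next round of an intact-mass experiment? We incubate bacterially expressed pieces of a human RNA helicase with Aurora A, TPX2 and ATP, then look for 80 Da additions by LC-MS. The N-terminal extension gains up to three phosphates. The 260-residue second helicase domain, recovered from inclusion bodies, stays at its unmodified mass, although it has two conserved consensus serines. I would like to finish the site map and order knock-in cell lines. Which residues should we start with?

A map drawn today could wrongly exclude both helicase serines. The spectrometer reports what the kinase reached, and protein recovered from inclusion bodies can have the correct mass while misfolding hides its sites. A shorter piece of that same domain may be phosphorylated efficiently. How often this happens is uncertain, so check before ordering cells.

Make a roughly 190-residue fragment around the serines and a nested one of about 120. Cut within the domain, preferably at loops, and leave flanking sequence. Record solubility, then repeat the reaction with kinase-dead, tag-only and no-substrate controls. Compare phosphate incorporated per mole of protein.

Keep the region if either piece is reproducibly modified in a kinase-dependent way. Otherwise, move the boundaries, and set it aside only after short, soluble pieces fail.

Mutate conserved sites from all positive regions, however many phosphates the extension gains. Because cutting can uncover normally buried residues, locate each phosphate by MS/MS and seek it in helicase isolated from cells. Then test alanine and glutamate versions for rescue of a knockout.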